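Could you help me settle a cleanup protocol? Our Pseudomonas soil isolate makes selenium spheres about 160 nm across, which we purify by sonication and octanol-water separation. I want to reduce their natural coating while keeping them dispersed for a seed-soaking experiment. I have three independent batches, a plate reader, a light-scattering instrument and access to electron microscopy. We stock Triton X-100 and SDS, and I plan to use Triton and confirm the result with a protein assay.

Test both before committing. Triton takes off less of the lipid-rich cap than boiling SDS but can cause more aggregation, which a protein assay would miss. Expect growth after Triton, though that pattern rests on one laboratory's work and results elsewhere are mixed. With SDS, even a single strain may show no significant change or stepwise growth, and the cause is unknown.

1. Divide each batch five ways. Leave one portion untreated, give one 2% Triton at 27°C for 20 minutes, and give three 10% SDS with 0, 10 or 30 minutes at 100°C.
2. Pellet every portion, wash twice in water and resuspend. Assay supernatants separately so that released material isn't counted as cap. Make all measurements in triplicate.
3. Measure diameter, polydispersity and zeta potential in water. Confirm clustering across several microscope fields, especially where high polydispersity makes diameters unreliable. This step matters most for your choice.
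4. Measure carbohydrate directly on the particles with phenol-sulfuric acid at 490 nm. Selenium interferes, so add chemically made selenium nanoparticles to the sugar standards to match each sample's background.
5. Spot particles on filter paper, rinse in methanol, stain with Coomassie and destain. Read the eluted dye at 595 nm against albumin for protein.
6. Extract lipid with 2:1 chloroform:methanol and use sulfo-phospho-vanillin at 540 nm against oleic acid. Saturated fatty acids will go undetected.
7. Express each component per milligram of dry particles, then calculate the fraction removed as 1 − treated/untreated.

Choose a condition only if it passes on both coating removal and dispersion. If SDS wins, don't call the product bare, since cap and detergent may remain. These measurements say nothing about storage, so size the suspension again before soaking your seeds.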